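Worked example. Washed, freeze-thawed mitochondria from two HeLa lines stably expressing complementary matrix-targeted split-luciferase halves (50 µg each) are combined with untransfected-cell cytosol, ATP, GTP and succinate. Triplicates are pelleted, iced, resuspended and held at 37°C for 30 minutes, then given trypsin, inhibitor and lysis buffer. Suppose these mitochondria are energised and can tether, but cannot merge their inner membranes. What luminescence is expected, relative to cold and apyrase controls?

Luminescence should stay at background, about the same as in the cold and apyrase controls.

The luciferase halves occupy separate matrices and can meet there only when the inner membranes merge. Tethering, or even outer membrane fusion, leaves them apart. Trypsin destroys reporter that has leaked from damaged mitochondria, and any complementation after lysis is shared by the controls.

Energised mitochondria with ATP at 37°C can also import proteins, so could a free half enter a mitochondrion containing its partner? That would require a supply of precursor with its targeting sequence intact. The cytosol comes from untransfected cells, washing removes most unimported precursor, and halves leaking from the matrix have already had their targeting sequences cleaved. Import therefore has too little substrate to produce an appreciable signal.

The three conditions should give similar low readings within the scatter of the triplicates, whereas fusion-competent mitochondria incubated at 37°C would read well above both controls.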